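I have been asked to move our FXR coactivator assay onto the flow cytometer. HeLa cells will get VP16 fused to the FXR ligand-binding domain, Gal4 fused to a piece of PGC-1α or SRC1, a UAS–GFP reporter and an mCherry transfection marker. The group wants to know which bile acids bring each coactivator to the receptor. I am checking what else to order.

I need an unfused RXRα plasmid. Gal4 handles DNA binding, but FXR can still need its partner for recruitment, possibly because endogenous RXR runs short. Reading GFP won't change that. Without it, I could miss PGC-1α even with a potent agonist, and wrongly conclude that weaker bile acids cannot recruit SRC1. I'll pilot both coactivators with and without RXRα, titrating around 5 ng per 96-well transfection and balancing DNA with empty vector. Each mix gets vehicle, a strong agonist and a weak one. I'll keep the lowest dose that responds clearly and reproducibly.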